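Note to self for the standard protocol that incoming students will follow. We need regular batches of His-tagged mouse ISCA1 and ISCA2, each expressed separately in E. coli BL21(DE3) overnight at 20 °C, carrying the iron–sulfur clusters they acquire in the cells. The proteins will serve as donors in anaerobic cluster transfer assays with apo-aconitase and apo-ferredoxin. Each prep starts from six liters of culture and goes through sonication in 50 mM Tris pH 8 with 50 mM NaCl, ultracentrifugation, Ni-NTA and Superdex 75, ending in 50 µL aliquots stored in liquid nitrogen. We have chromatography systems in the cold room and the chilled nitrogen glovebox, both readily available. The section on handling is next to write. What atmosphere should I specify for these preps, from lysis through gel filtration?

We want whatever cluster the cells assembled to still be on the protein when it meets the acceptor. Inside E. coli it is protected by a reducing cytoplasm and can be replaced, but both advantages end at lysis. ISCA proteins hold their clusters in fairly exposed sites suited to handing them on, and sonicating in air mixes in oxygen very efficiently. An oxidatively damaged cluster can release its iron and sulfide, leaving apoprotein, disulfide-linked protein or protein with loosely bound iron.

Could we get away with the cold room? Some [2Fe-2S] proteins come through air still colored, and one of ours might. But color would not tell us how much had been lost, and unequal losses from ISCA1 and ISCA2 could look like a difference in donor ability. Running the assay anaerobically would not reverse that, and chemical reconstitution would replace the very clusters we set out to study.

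What would tell us more than color? Iron and sulfide per monomer would give us occupancy, and multiplying by the soluble protein recovered would tell us how much donor we have. So far we have argued only that nitrogen should protect occupancy. We have no argument about recovery, and no particular reason to expect it to suffer.

Here we need something that only experiment could show, and the evidence for it is limited. His-tagged mouse ISCA1 can fall out of solution when purified anaerobically, whereas in air it can remain soluble and almost fully loaded with a [2Fe-2S] cluster that it still donates. ISCA2 comes through anaerobic purification well. The difference is unexplained and may depend on construct or buffer, and results from other laboratories are mixed, so it may not hold in every laboratory.

We should write ISCA1 into the protocol as a cold room prep in air, and ISCA2 as a glovebox prep with deoxygenated buffers, keeping the transfer assays anaerobic for both. To confirm this locally, we divide the first six liters of each into two halves and purify one in each atmosphere. We compare spectra first, looking for bands near 320 and 420 nm, since air can alter a cluster without removing it. Differing spectra would favor nitrogen, while matching spectra let recovery of soluble, loaded protein decide.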